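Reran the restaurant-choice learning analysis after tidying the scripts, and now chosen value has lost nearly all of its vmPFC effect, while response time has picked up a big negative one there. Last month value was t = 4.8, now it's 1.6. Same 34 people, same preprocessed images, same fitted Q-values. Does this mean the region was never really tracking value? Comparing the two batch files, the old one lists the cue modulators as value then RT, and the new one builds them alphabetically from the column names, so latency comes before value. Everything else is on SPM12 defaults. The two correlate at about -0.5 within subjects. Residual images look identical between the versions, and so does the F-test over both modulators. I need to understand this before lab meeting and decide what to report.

No, it doesn't mean that. The change almost certainly comes from SPM12's default serial orthogonalisation of parametric modulators. Each is orthogonalised against those before it, so the first gets credit for all the variance they share. Value used to come first, and now RT does. Both designs span the same space, which is why the residuals and F-test are identical.

The old t = 4.8 therefore tested value without adjusting for RT, while the new 1.6 tests what value explains beyond RT. Likewise, the big negative RT effect includes whatever it shares with value, as you'd expect when high-value choices are faster.

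Here is what I'd do before lab meeting.

1. Rerun with orthogonalisation off, setting orth to 0 for that condition in every session. Value should come out at about 1.6, and RT should match its result in the old model, because the last modulator already gets only its unique contribution. Mean-centre both yourself.

2. Look at that old RT result now. If it is clearly negative, RT explains something value can't. If it is weak too, the effect lies mostly in the shared variance and you can't assign it to either.

3. Check that your contrasts pick the intended columns, since their positions have swapped, and set the order and orth flag explicitly in the script.

4. Extract both adjusted estimates with confidence intervals from an independent vmPFC ROI, since a t of 1.6 doesn't establish zero effect.

Report the unorthogonalised model, with the unadjusted value effect alongside it and clearly labelled. You could say, "vmPFC activity covaried with chosen value, but this effect was not significant after adjusting for response time." Don't present the 4.8 as controlling for RT.

The interpretation remains open. If value drives both faster responses and vmPFC activity, adjusting for RT can remove real value signal, especially with imperfect Q-values. But time on task or confidence could produce the same pattern. A useful follow-up is to model each cue with duration equal to RT and see whether value survives. That won't rule out confidence, which rises with chosen value, also correlates with vmPFC activity and is only partly captured by RT. If you have trialwise ratings, enter them alongside value, both z-scored and unorthogonalised, and compare the coefficients. Otherwise, note the limitation and collect them next time, after each choice and before feedback.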